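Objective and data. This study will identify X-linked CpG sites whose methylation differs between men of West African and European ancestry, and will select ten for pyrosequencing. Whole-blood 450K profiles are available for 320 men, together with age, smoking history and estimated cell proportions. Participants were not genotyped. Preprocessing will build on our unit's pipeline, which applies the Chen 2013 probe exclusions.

Before ranking sites, we will count every exclusion list's unique probes by manifest chromosome and add a recent variant annotation with demonstrated X coverage. Chen's polymorphic list omits X and Y, although its cross-reactive list includes them. The inherited pipeline could therefore send allele-frequency differences for validation as apparent methylation differences.

At minor allele frequencies above 1%, we anticipate approximately 150–180 X exclusions, and will not extrapolate from array-wide losses. A zero will halt ranking until coverage is corrected. We will also inspect shortlisted probes' intensities for genetic artifacts and report reference versions, thresholds and actual removals.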